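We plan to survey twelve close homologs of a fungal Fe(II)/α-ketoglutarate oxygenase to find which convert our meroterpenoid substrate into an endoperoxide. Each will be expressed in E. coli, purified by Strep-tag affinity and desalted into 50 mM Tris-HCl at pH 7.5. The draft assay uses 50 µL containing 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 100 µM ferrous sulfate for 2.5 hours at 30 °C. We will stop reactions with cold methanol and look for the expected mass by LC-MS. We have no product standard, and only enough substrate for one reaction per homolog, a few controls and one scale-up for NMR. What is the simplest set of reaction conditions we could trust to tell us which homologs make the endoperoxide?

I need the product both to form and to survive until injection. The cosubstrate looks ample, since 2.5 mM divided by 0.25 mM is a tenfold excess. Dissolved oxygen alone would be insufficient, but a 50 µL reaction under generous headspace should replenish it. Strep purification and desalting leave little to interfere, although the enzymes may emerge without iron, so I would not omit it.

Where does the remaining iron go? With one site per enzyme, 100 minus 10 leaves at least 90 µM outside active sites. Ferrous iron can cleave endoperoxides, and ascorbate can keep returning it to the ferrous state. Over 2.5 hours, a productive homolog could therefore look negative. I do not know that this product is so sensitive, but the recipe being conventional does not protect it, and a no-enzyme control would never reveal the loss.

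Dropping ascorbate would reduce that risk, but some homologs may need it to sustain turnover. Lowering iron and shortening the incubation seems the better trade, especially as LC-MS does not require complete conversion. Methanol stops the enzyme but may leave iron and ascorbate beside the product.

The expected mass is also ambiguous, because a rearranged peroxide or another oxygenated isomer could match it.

How low must the iron go, then? Any surplus over the active sites remains free, and because ascorbate recycles it, even a small surplus could process many product molecules. A shorter incubation might help, but I cannot count on it without knowing the rate. Worse, if rearrangement occurred during scale-up, I would spend my only NMR sample on the wrong compound. I want iron in the enzyme and as little as possible elsewhere.

I would therefore load each homolog with fresh ferrous sulfate just before the desalting step already planned, and add none to the assay. I would keep 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate for 2.5 hours at 30 °C, include a no-enzyme control, and inject promptly after the methanol quench.

My one precaution would be to run the parent enzyme both this way and with 100 µM iron. A peak that replaces another of equal mass when iron is added would be a suspected artifact. I would scale up without the supplement, establish the structure, and match other homologs by retention time and fragmentation. I would be fairly confident in those positives, while negatives would remain provisional.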